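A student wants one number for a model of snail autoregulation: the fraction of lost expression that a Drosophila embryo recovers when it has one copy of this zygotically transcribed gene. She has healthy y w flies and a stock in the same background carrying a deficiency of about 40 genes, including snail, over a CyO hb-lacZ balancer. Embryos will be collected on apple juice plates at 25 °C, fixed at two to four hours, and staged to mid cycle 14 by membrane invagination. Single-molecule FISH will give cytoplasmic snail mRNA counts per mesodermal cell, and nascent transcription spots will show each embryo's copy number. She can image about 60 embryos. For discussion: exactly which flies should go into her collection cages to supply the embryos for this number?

The number comes from comparing one-copy and two-copy embryos. If their mRNA ratio is R, the recovered fraction is 2R minus 1, so any error in the ratio doubles, and I want the groups to differ as little as possible otherwise.

Caging the deficiency stock alone is easiest, but its two-copy embryos are CyO homozygotes, its one-copy embryos express only the balancer's snail allele, and a quarter have no snail at all. Crossing the stock to y w is better, yet every two-copy sibling then carries CyO. If the balancer's allele is weak, recovery looks too large, and if it is strong, too small. I don't know that it differs, but a control total just 5% low would turn no compensation into about 5% recovery.

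Does she need the balancer in the cage? Its lacZ marker would identify genotypes, but the nascent spots already do that, and scoring many nuclei guards against a temporarily silent allele. One preliminary cross removes it for about two weeks' work.

Direction matters too. Deficiency mothers have half the dose of about 40 genes, which risks altering what they put into the egg. Bringing the deficiency through the father gives every embryo a normal mother. The neighboring genes will still be hemizygous in the one-copy embryos, which no arrangement of these stocks avoids, so the number strictly describes this deficiency. A separate y w control cage would only add differences in collection and staining, whereas siblings share both and should split her 60 embryos into about 30 of each.

I'm confident in the choice. She should first cross the deficiency stock to y w and collect the straight-winged sons, then fill the cages with those Df/+ males and virgin y w females, comparing their one-copy and two-copy offspring.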